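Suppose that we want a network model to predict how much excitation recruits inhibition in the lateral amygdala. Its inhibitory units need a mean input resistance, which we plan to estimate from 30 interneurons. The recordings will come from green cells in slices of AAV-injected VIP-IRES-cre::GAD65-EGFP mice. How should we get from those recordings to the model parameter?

Average only cells identified as interneurons by firing, confirmed by morphology wherever 0.2% biocytin fills are recovered. Here, about a quarter of patched green cells are principal neurons. If their fraction is p, their mean resistance P, and the interneuron mean I, pooling gives (1 − p)I + pP. The model inherits an error of p(P − I), however many cells are pooled.

Estimate p locally as the fraction of green cells staining for CaMKII without GABA. Since M recordings yield about M(1 − p) interneurons at best, begin with at least 30/(1 − p), or 45 if staining gives a third.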